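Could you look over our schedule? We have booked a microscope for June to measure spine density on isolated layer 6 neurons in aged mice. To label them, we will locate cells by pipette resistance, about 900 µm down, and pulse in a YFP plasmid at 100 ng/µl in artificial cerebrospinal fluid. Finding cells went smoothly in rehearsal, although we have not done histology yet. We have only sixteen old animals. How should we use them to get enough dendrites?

Change the pipette fluid to potassium gluconate internal solution before using any aged animals, keeping your plasmid concentration. Extracellular solutions can leave mouse neurons unlabelled even when detection works perfectly, so your rehearsal does not predict June's sample. Halt each approach once resistance climbs 8–10%, and electroporate only cells that fire spontaneously or after brief current injections. Allow about six penetrations per labelled neuron, with further losses to incomplete fills. This advice rests on little evidence, so examine two or three pilot brains after 4–7 days and schedule from that yield.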